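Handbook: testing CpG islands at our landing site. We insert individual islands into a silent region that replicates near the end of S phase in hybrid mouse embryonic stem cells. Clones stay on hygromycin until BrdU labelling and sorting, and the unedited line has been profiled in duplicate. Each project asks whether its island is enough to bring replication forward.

1. Drive resistance with human PGK, and sequence the promoter to establish its species. The usual mouse PGK can bring a late region forward by itself, making an inert island look active. The human promoter seldom does.

2. Terminate the transcript right after the marker, and face it away from long genes. Human PGK loses its advantage when it drives a long transcript.

3. Target one allele, and build an island-free cassette line alongside. Support for the promoter ranking is narrow, so our site needs its own check.

4. Calculate allelic log2(early/late) in 50-kb bins across biological replicates. Report (targeted minus untargeted) minus the parental value of that difference, because homologs can differ naturally.

5. Require the island-free line to stay within replicate variation, and redesign or excise the cassette if it does not. Confirm with multi-fraction Repli-seq, because two fractions can hide small shifts this late in S phase.

6. Sequence nascent RNA by allele in both lines to detect readthrough. If an island increases transcription, remove the marker and measure again, since the island may be acting through it.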